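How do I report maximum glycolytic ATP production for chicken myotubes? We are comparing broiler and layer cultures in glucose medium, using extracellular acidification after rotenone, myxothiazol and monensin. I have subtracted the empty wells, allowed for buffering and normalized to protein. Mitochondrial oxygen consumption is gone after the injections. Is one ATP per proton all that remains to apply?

First run identically treated glutamine-only and pyruvate-only wells for both types of culture. After those drugs, sugar-free cells can show an apparent capacity that survives all your corrections. It may approach a fifth of the glucose value, but the evidence is thin, so measure your own.

Convert all wells alike, then report the glucose value G, each sugar-free value B, and B/G. See whether your comparison holds using both G and G − B within each experiment. Treat the subtraction as a sensitivity check, since glucose might change the background.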